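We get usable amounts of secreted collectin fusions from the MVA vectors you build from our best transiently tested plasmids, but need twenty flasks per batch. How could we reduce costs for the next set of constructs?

I'd first try to raise the yield per flask, then choose the next constructs by how well they secrete from recombinant virus. Collagen-containing surfactant protein D (SP-D) fusions can win a transient screen, even in infected cells, yet express poorly from the vaccinia genome. That may also apply to MVA and other collectins, so build a collagen-free version alongside the winner.

1. Test ascorbate with an existing virus, if you don't already add it. Collectin stalks need it for hydroxylation, and many media contain none. Try 50 µg/ml fresh daily, or 100 to 200 µM of the more stable ascorbate 2-phosphate.
2. In the same six-well experiment, compare MOIs of 0.1, 1 and 3, harvesting at 24, 48 and 72 hours. A low MOI in permissive cells can save a lot of virus stock. Try collecting in half to two-thirds of your usual volume too.
3. Blot matched fractions of lysate, supernatant, flow-through and eluate. Protein stuck in cells points to folding, little anywhere suggests poor expression or insert loss, and a good supernatant with a poor eluate means purification needs attention. Large multimers can stick to filters and concentrators, so check those steps as well.
4. Take three or four varied designs into virus, including a different signal peptide, a shorter stalk and an active collagen-free version, even if it screens lower. For SP-D, keep the N-terminal peptide and coiled coil, which multimerise without collagen, and add a flexible linker before the fusion partner. Compare early isolates at matched recombinant titres in production medium, and finish purifying only the best. Include a zipper or foldon version if a trimer would do the job.
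5. Rank them by activity per flask and check assembly, since a well-formed multimer may let you use much less protein.

The first three steps take a week or two and need no cloning. Confirm any gain in a couple of flasks before cutting the batch size.

If yields stay flat, roller bottles or multilayer flasks mainly save labour. If you only need the protein and not the vector, suspension HEK293 or CHO expression is probably the biggest saving, using PEI transfection for occasional batches or a stable pool for regular ones.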